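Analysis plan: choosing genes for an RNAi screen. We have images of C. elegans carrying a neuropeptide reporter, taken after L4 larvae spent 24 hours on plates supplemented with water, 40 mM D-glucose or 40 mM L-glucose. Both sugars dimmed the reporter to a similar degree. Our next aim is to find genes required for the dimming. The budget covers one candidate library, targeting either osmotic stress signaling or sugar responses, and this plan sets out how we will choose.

The library order will wait for a sorbitol comparison. L-glucose shares the chemical reactivity of D-glucose and can reproduce its effects, so treating their agreement as osmotic could direct the whole screen at the wrong genes.

We will rerun water (W), D-glucose (D) and L-glucose (L) alongside 40 mM sorbitol (S), a nonreducing osmolyte. Assuming additive effects, we will partition mean fluorescence as follows:

D − W = (S − W) + (L − S) + (D − L).

These terms estimate the osmotic, shared nonosmotic and D-specific components. Each will receive a confidence interval, as will D − S, because a nonsignificant sorbitol effect alone proves little.

If all three solutes dim the reporter alike, we will order the osmotic library. If both glucoses fall below sorbitol while sorbitol stays near water, we will order the sugar library, giving glucose breakdown genes low priority unless D also differs from L. An ambiguous sorbitol result will prompt a test with an unrelated osmolyte. Because bacteria can metabolize D-glucose and sorbitol, we will confirm all four conditions on killed food before ordering.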